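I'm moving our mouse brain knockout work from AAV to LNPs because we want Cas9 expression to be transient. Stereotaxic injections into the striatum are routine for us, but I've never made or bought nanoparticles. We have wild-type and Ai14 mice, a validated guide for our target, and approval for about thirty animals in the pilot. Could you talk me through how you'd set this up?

I'd buy the particles from a core or custom formulation service, check delivery in Ai14, then test your target. The main uncertainty is coverage, since LNPs usually spread less than AAV and often favour glia.

Ask for an established ionizable lipid such as SM-102 or MC3, carrying modified Cas9 mRNA and chemically modified synthetic sgRNA at 1:1 by weight. Specify under 100 nm, over 85% encapsulation and 0.5 to 1 mg/mL RNA, because injection volume limits your dose. Get single-use aliquots and don't vortex or refreeze them.

Start with four Ai14 mice, checking two formulations carrying Cre mRNA. Inject 1 to 2 µL at about 0.2 µL/min, and at one week assess tdTomato spread with NeuN, GFAP and Iba1 staining. Cre will overstate what Cas9 can do, and the better formulation for one short mRNA may be the worse one for a long mRNA plus guide. If both deliver and are tolerated, use twelve more mice to test both with Cas9 and stop-cassette guides at two doses. Choose on editing at two weeks or later, and buy small batches until then.

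Then compare target and control guides in twelve wild-types, leaving two spare. Sequence small punches around the injection at two to four weeks and check protein in separate brains, since whole striatum dilutes the signal. The spares can check Cas9 clearance over the first week.

If spread is inadequate, try two sites or convection-enhanced delivery. If you need neurons and mostly hit glia, try injecting Cas9 RNP engineered with extra nuclear localisation signals, which is also transient.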